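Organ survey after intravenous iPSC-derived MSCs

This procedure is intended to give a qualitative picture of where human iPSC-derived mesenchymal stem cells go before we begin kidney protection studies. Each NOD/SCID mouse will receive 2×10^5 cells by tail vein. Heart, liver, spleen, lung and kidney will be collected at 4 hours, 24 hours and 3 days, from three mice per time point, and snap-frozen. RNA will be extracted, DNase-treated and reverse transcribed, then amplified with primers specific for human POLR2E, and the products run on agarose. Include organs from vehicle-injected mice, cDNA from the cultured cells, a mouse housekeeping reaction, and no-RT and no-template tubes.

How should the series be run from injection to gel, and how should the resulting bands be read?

My first question is whether the cells express enough POLR2E to be seen. It encodes an essential RNA polymerase subunit, so I expect steady expression wherever they lodge. It would have to fall drastically in one organ to distort a qualitative survey, which seems unlikely.

I do notice that the positive control is pure human cDNA, whereas the samples are overwhelmingly mouse, so its band doesn't establish sensitivity. Roughly, 1% of the dose is 2,000 cells, and assaying a five-hundredth of an organ's RNA samples four cells' worth, probably tens to hundreds of transcripts. Substantial deposits should therefore show, while traces may not. Spiking known cell numbers into control organs would locate that limit.

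I would go ahead as planned, injecting a freshly resuspended single-cell suspension slowly and noting any missed veins. At each time I would collect organs with clean instruments, lung last, and snap-freeze them. I would homogenise whole organs, DNase-treat, reverse transcribe equal RNA amounts and use one cycle number throughout. Cultured cells must give the human band and every organ the mouse band, while vehicle organs must lack the human band and no-RT and no-template tubes must be blank.

I would then read a correctly sized band as human cells present, and probably recently viable, without implying engraftment. I expect the strongest signal in lung at 4 hours, fading over 1 to 3 days, with weaker or absent bands elsewhere. A blank kidney lane means below detection, and I would report positives out of three mice per organ and time.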